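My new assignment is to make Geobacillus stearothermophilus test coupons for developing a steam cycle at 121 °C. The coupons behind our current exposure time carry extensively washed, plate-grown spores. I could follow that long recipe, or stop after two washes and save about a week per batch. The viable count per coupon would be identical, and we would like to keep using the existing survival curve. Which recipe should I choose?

Above all, I need to keep the cleanup tied to the curve until I have compared the recipes directly. Equal counts tell me how many spores I start with, but not how fast they die.

Crude Bacillus subtilis and B. cereus spores are slower to die than purified ones in dense aqueous suspensions at 90–93 °C. I have a different organism, dried on coupons, in much hotter steam. Washing could matter in either direction here, or hardly at all.

To find out, I'll make both kinds of coupon from each of two independent harvests, with equal preheating, storage and viable loads. I'll expose them together for graded times at 121 °C, down to our target reduction. I'll read off the time to that target, since extrapolating a D-value could miss a bend.

Agreement well inside our margin would let me switch and keep the curve. A gap beyond replicate scatter would mean trying a fixed recipe and an exposure based on the slowest relevant coupons, then verifying it in the sterilizer. If the harvests conflict, I'll use the slower curve and test more. Until those results are in, I'm staying with the long recipe.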